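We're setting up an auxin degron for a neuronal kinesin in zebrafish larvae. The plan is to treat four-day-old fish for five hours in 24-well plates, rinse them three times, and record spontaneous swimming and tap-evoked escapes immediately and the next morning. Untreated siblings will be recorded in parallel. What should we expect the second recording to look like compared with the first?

I wouldn't count on it looking better. You have a brief intervention, a protein that must be made afresh, and measurements many steps removed from it. In that arrangement, performance may hold for hours, perhaps on stocks built up beforehand, and then drop during the wait for new protein.

Your rinses remove auxin, but the axons may remain short of kinesin all night. If escapes, say, take longer than five hours to feel that shortage, they could be normal at first and weak by morning, even while spontaneous swimming improves. You might then blame the rinsing or late drug toxicity for a real requirement for the motor. Worms lacking kinesin-1 show this kind of split between swimming and crawling. In fish it is a possibility to check, and neither the order nor the hours can be borrowed. Rapid return of your protein would make it less likely.

The prediction depends on each behaviour's own lag and on how far depletion extends past the rinse. Map the lags by recording both behaviours from about 1 to 24 hours of continuous treatment. Stagger the starts so that all fish are tested at the same age, since delays can change with stage. Measure kinesin and both behaviours at washout and 24 and 48 hours later, alongside siblings. Any behaviour whose onset falls after five hours, but within the period of low protein, is a candidate for worsening overnight.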